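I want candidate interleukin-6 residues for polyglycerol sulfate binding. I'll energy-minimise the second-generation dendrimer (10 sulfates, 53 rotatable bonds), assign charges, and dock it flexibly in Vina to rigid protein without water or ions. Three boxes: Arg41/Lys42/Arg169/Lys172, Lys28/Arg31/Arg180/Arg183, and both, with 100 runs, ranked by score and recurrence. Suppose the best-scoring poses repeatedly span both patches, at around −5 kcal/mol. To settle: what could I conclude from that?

Once released into solution, the docked dendrimer would meet water, competing ions and moving side chains. Could the complex simply fall apart? Individual contacts would break and reform, but ten sulfates facing clustered arginines and lysines can keep several engaged at once, while counterion release favours association. Losing the interaction would require nearly all of them to fail together. Rearrangement across the basic surface is likelier, so rigid, dry docking limits the pose's precision more than the residue shortlist.

During docking, however, the molecule feels no Coulomb attraction, because Vina's standard scoring ignores assigned charges and uses shape, hydrophobic contact and hydrogen bonding. Its 53 torsions are also incompletely sampled and heavily penalised. The −5 kcal/mol therefore cannot be converted into an affinity, and spanning poses may win partly by touching more surface.

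The boxes also confine it to patches chosen beforehand, so recurrence cannot show that these beat other sites. That matters little for nominating candidates, since their positive charge independently makes them sensible.

The supportable conclusion is that one dendrimer can geometrically bridge both patches, making the repeatedly contacted arginines and lysines reasonable candidates for a shared binding surface. No unique pose or binding strength is established. Solvated simulations with salt, followed by binding measurements on mutants of each patch and both together, would test that hypothesis.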